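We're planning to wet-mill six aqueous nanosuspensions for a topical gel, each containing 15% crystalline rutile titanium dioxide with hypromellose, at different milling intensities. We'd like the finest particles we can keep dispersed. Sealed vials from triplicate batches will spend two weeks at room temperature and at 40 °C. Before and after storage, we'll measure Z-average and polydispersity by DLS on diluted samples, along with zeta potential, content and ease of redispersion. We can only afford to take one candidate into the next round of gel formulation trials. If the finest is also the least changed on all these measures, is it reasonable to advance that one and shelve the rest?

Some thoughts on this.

My first worry with the finest candidate would normally be Ostwald ripening, or recrystallisation of surfaces disordered by milling. Both depend on material dissolving and redepositing, though, and rutile is practically insoluble in water. It is also the stable bulk form of titanium dioxide, so I wouldn't expect a delayed phase change to overturn your ranking.

That leaves aggregation and settling as the likelier ways to fail. Finer particles need more hypromellose to cover them, and intense milling can shorten the polymer chains. But inadequate stabilisation should show up as increasing size, broader polydispersity or poor redispersion in triplicate batches at two temperatures. Dilution for DLS can break up loose flocs, yet your redispersion test looks at the concentrated material, where a hard cake would be obvious. A modest zeta potential wouldn't trouble me, since hypromellose stabilises mainly sterically, and 40 °C is below the usual thermal gelation range of common grades.

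Could the ranking change in the gel? It could, because thickeners and salts affect dispersion, but that applies to all six, and finding out is the purpose of the next round. With the same ingredients throughout, I see no good reason to prefer a coarser, less stable candidate.

The one thing your measurements could miss is mill wear. Rutile is abrasive, and the finest batch will probably have been milled hardest, so it may carry the most bead or chamber debris while looking perfectly stable. That is a question of purity, which you can settle on the winner alone.

So yes, I'm fairly confident that advancing the finest and shelving the rest is reasonable if it is also the least changed. Just run one elemental analysis for your milling materials, such as zirconium if you use zirconia beads, before committing it to the gel trials.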